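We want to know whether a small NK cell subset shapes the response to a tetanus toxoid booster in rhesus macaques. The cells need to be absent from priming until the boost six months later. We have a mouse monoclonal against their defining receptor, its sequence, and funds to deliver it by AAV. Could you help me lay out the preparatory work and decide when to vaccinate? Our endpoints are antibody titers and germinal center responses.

The customary preparation is framework grafting plus immunosuppression, but grafting risks affinity and the drugs would distort your vaccine endpoints. That custom comes from heavily mutated HIV antibodies, which can greatly overstate your risk of anti-drug antibodies (ADA).

Pilot a plain chimera without drugs. Join the unchanged mouse variable domains to rhesus constant regions, using IgG1 with half-life-extending LS substitutions and a C-terminal heavy-chain tag. Use a CMV enhancer/chicken beta-actin promoter, furin-P2A between chains, and three miR-142 target sites in the 3′ UTR. Confirm expression and binding. Give AAV9 at 3 × 10^12 genome copies/kg across six intramuscular sites to seronegative animals whose receptor allotypes all bind.

Provisionally prime after month three, when serum antibody should have settled. First check node depletion, staining for the tag to expose coated survivors, and check receptor-positive T cells. Reconsider the design if ADA climbs while antibody collapses and targets return.

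Support comes from a single antibody, and SIV infection may have aided its persistence, so follow your uninfected pilot for the full six months.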